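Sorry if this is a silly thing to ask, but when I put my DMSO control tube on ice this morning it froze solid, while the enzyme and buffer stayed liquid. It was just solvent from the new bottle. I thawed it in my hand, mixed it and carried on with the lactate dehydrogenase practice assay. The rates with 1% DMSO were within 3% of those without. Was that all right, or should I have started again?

Yes, that was all right, and there was no need to start again. Pure DMSO freezes at about 18.5 °C, so it goes solid on ice and sometimes even in a cool room. Your enzyme and buffer are mostly water with dissolved salts, so they freeze slightly below 0 °C and stay liquid. It catches plenty of people out the first time.

Freezing doesn't harm DMSO, and thawing it in your hand and mixing was just the right response. A difference of 3% is within ordinary pipetting and measurement variation for this kind of assay, so your control shows that 1% DMSO has little or no effect on your enzyme under these conditions. You can keep the results.

Next time, leave the DMSO in a rack at room temperature, tightly capped because it absorbs water from the air. When you move on to compounds dissolved in DMSO, thaw them completely, mix and check for crystals before pipetting, since a partly thawed stock can give you the wrong concentration.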